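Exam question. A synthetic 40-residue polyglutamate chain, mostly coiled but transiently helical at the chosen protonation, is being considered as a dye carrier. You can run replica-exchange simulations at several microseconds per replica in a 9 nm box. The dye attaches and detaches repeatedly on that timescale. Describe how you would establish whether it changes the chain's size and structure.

Model answer. Reversible binding makes one trajectory appear to contain both treatment and control. However, the molecules themselves decide which frames enter each group. Where association depends on shape, a finite simulation may leave the unoccupied group depleted of the preferred shapes.

If this dye prefers compact coils, the dye-free frames could be too large, and an unchanged chain would seem to contract. This is untested for the carrier, but it probably explains why a disordered protein's unbound frames can exceed its ligand-free radius of gyration (Rg) by about 1 Å. That is enough to supply all the apparent compaction, even in runs that look converged.

I would therefore add a simulation without dye, using the same force field, box and ladder for a comparable time. Calling frames bound when heavy atoms approach within 6 Å, I would report bound Rg minus dye-free-run Rg, with blocking errors combined in quadrature. Comparing the unbound frames with that run would show whether the bias occurs here.

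Since an unchanged mean can conceal growth of a compact helical population, I would also plot free energy against Rg and helicity, compare that population between the ensembles, and vary its boundaries.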